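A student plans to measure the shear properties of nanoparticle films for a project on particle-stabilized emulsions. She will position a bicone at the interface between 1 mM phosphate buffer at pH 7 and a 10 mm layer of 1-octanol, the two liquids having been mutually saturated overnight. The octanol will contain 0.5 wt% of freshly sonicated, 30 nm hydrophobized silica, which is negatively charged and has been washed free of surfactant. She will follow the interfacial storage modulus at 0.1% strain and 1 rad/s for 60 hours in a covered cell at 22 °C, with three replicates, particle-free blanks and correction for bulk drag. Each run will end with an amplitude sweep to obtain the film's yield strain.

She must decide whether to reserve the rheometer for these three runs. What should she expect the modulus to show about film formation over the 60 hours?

A rising storage modulus shows that something elastic is resisting the bicone, so we need to ask what will reach this interface and why it would stay. Octanol against water has a tension of only about 8.5 mN/m, and it should wet hydrophobized silica very well. At an illustrative contact angle of 160 degrees, a 30 nm particle is held by only about five times the thermal energy. Octanol is also polar enough for the particles to retain some charge, and the interface is probably negative at pH 7. Individual particles may therefore adsorb sparsely and leave easily.

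However, sonication rarely reduces all the silica to individual particles, and clusters can form again over 60 hours. Because octanol floats on water, anything that settles lands on the interface. Stokes' law gives a single particle a fall of only about 20 micrometres during the run, which diffusion overwhelms. A porous cluster a micrometre across can fall several millimetres.

Now consider the supply. A 10 mm layer at 0.5 wt% holds about 40 grams of silica per square metre, while a packed monolayer needs about 0.04 grams. If just one percent settles as clusters, it delivers ten monolayers' worth. A small, unrepresentative part of the powder could thus produce the entire signal by forming a connected sediment around the bicone's edge.

Her controls deal with other problems. Washing makes surfactant films unlikely, while mutual saturation and the cover limit dissolution and evaporation. But particle-free blanks contain nothing that can settle, and the drag correction assumes uniform liquids. Sediment could appear reproducibly in all three runs and even give a convincing yield strain.

She should therefore expect a modulus near the detection limit at first, possibly followed by a slow rise with no clear plateau, which would more likely reflect deposition than an adsorbed film. We can be fairly confident that the curve alone will not establish film formation, though its size depends on aggregation we have not measured.

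She should hold off reserving the 180 hours and first compare, in overnight runs, the suspension as prepared with one centrifuged to remove clusters and matched in concentration. The long runs are justified if the clarified suspension also builds elasticity without forming a deposit.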